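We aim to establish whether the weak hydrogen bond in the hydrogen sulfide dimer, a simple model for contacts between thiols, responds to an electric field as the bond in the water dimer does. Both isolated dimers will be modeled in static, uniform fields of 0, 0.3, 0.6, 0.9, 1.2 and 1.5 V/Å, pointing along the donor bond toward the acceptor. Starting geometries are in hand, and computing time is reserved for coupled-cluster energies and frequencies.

Strength will be defined as the energy needed to separate each dimer into monomers that remain in the field. Comparing contact lengths could give the wrong answer, because polarization can increase binding with almost no contraction. Contact force constants measure a well's curvature and will not stand in for its depth.

1. We will optimize each dimer and obtain harmonic frequencies with CCSD/aug-cc-pVTZ at every field, disabling automatic reorientation and following one conformer.

2. We will optimize each monomer at every field with its dipole aligned. This is the crucial reference, because field-free monomers would inflate binding by their own field stabilization.

3. We will compute CCSD(T) energies, extrapolating triple- and quadruple-zeta correlation energies as (64E₄ − 27E₃)/37 and adding the large-basis Hartree–Fock energy.

4. Our main figure will show D(F) = 2E_monomer(F) − E_dimer(F). Its caption will explain that larger values mean stronger binding and that deformation and reorientation costs are included.

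5. We will assign the donor stretch from atomic displacements and plot Δν = ν(F) − ν(0), together with donor bond lengths and monomer shifts. Bending modes will not serve as evidence, since they can move in opposite directions in these two dimers as both strengthen.

6. We will plot Δν against D. Red shifts should track binding qualitatively above about 0.5 V/Å. Near that field, the frequency can drop while binding is unchanged or slightly weaker, so D will decide.

7. We will examine the mechanism using symmetry-adapted perturbation theory with the field on. Its total will be checked against the coupled-cluster interaction energy of monomers frozen in their dimer geometries and orientations, which differs from D.

The expected onset is only coarsely known, so we will add fields wherever D begins to rise. Convergence may fail near the top of our range, and such points will be reported as missing. Conclusions will apply to isolated dimers and may not carry over to liquids.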